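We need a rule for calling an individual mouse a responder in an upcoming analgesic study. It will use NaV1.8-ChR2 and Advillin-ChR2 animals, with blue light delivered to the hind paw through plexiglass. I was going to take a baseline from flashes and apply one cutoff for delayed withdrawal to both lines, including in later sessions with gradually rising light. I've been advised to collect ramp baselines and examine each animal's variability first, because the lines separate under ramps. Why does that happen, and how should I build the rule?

The reason is unresolved, but the behavior is clear. Under 15 s ramps, NaV1.8-ChR2 mice withdraw early and consistently, whereas Advillin-ChR2 mice withdraw much later on some trials, although pulses separate them only modestly. The spread is mostly within individuals. Your shared cutoff could therefore label an untreated Advillin-ChR2 mouse a responder on an ordinary late trial.

The waveforms deliver different neural inputs, since abrupt light synchronizes spikes more and ChR2 desensitizes during sustained light. As for the lines, co-activated touch afferents may inhibit nociceptive transmission in the spinal cord, or a difference in light sensitivity may leave one line hovering near threshold. The plan is the same either way.

1. Choose peak intensity and trial spacing in a short pilot. Use a mounted, programmable source and automatic timing, and aim at the stationary paw of an acclimated mouse.
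2. Find the 50% threshold with five 100 ms pulses at each of five intensities. Then deliver three pulses at each step above threshold.
3. Give every mouse seven 15 s ramps before treatment, ending the light at withdrawal. Keep the late trials, because they are part of the baseline your rule must allow for.
4. Plot cumulative latency distributions by line and waveform. Calculate each mouse's median latency and coefficient of variation (standard deviation divided by mean), keeping pulse intensities separate. Compare lines with mice as the replicates.
5. Repeat the same series after vehicle, and calculate each mouse's change in median latency. This shows how far an animal moves without the drug. Expect a wider range of ramp changes in Advillin-ChR2 mice.
6. Set a separate cutoff for each line and waveform. Call a mouse a responder only when its change in median latency exceeds the corresponding vehicle range, and report its variability beside that change.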